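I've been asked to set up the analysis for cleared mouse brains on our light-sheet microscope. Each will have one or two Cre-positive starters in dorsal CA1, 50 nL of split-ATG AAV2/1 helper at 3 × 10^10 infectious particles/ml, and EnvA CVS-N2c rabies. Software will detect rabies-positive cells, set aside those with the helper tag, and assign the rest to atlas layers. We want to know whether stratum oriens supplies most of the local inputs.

My first thought is to tune the detector, but even perfect detection won't solve this. With these injections, up to about 20 cells near the site carry rabies even when Cre is absent. They have no clear tag, so my software will file them as inputs, just as a person examining sections would. A trace of leaked TVA receptor is the likely explanation, though my plan doesn't depend on that.

I need a few no-Cre brains with our lots, our doses and the same interval to perfusion. I'll clear, image and segment them with identical settings, and export local and distant counts separately. Medial entorhinal cortex stays clean, but I'll inspect the other distant regions.

The script will take the highest local control count off both the oriens count and the local total. With hypothetical values of 36 out of 48 and a control maximum of 16, 75% becomes 20 out of 32, about 63%. I won't present that as the real connectivity. I'll flag totals at or below the maximum as indistinguishable from background, and report an oriens majority only where it survives.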